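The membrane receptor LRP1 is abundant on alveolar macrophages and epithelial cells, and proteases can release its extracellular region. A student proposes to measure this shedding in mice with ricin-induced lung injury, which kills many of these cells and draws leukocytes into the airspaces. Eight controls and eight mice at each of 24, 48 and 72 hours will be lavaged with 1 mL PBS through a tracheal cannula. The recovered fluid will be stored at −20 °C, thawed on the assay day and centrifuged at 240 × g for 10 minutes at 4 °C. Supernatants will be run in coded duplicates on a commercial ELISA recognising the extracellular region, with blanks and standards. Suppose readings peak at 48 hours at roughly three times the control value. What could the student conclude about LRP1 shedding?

Let's draw what is in the tube when it goes into the freezer. We have soluble LRP1, debris from injured tissue, and whole macrophages, recruited leukocytes and detached epithelial cells, because nothing has yet been spun out. Freezing in PBS at −20 °C and thawing ruptures many of those cells. Our 240 × g spin then removes surviving cells and large pieces but leaves small membrane fragments and vesicles in suspension. The antibody sees the extracellular region whether it was cleaved in the mouse or is still attached to a membrane. Proteases released on thawing could also cleave some in the tube.

Could that be large enough to matter? We need only an extra signal equal to twice the control reading. The receptor is abundant on these cells, and inflamed lavage can easily contain several times the normal cell number. Incoming neutrophils carry less LRP1 than macrophages, but we also have recruited monocytes and fragments of cells killed in the lung. Together, these could plausibly supply the whole rise, and their timing would track the injury. Controls cannot correct for this because their cell and debris content differs, and blanks and duplicates will look fine.

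We should also consider leakage, since plasma contains soluble LRP1 and the alveolar barrier is damaged. That could contribute appreciably if protein leakage is heavy, although it is harder to size without matched plasma values.

So we could conclude only that LRP1 immunoreactivity in frozen whole lavage peaks at about threefold at 48 hours. Shedding may have increased, but this result would not establish it. We should spin fresh lavage gently to remove and count cells, clear membranes at about 100,000 × g, and freeze the supernatant with protease inhibitors. We would then look for extracellular LRP1 there without its cytoplasmic tail, using lavage albumin and plasma LRP1 to estimate leakage. Harder spinning of samples already frozen would not undo cleavage in the tube.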